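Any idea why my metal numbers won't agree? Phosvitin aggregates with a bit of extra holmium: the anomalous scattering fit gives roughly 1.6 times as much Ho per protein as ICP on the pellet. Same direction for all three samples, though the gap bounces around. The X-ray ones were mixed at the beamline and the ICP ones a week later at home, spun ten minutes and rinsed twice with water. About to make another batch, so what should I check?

My best bet is that the water rinses strip weakly held holmium. Scattering counts loosely associated ions too, while a washed pellet keeps mainly the tightly bound ones, and uneven rinsing would explain the variable gap.

Next, check the protein denominator. Phosvitin is very soluble, so if you assumed it all pelleted, any losses make the ICP ratio low. Measure phosphorus in the same digest and convert using a digest of your protein stock, since Bradford and A280 are poor for phosvitin. The preparations may also have differed, so match their age and final pH.

Split the next batch into zero, one and two rinses, and analyse pellets, supernatants and washes for Ho and P. Weigh the unrinsed pellet wet and dry to correct for trapped liquid. Falling Ho/P with rinsing means stripping, so use the corrected unrinsed value. Steady Ho/P with phosphorus in the liquids means protein loss, so normalise to recovered protein and spin harder or ultrafilter.

If the gap survives, check the fit's absolute scale, protein concentration, energy calibration and fluorescence subtraction. A fitted ratio above the Ho per protein you added points straight to that side. A homogeneous model also counts any salt accumulated in the aggregates as bound. That is less likely with your small excess, but if the other checks pass, see whether adding a protein-free holmium salt phase lowers the protein phase's ratio, though scattering alone cannot settle that split. At the next beamtime, take the ICP aliquot from the X-ray tube and separate it on the spot.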